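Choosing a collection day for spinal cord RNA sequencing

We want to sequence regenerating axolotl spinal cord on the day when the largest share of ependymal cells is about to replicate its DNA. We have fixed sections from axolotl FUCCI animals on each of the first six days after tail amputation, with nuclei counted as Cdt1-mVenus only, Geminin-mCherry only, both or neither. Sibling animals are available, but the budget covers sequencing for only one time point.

Most people would first pick the day with the most double-positive nuclei. However, this reporter shows both colors at G1/S and again from G2/M through mitosis, because mVenus returns before division. Color alone could lead you to sequence cells preparing to divide. Separate the groups by their replication history first.

1. Repeat the time course in siblings, with EdU available until fixation. Label for longer than G2 plus M, which is about 9 hours in spinal cord, but not so long that labeled daughters reach the next G1/S. Duration matters most. A short pulse misses both groups, since one has not detectably begun replication and the other has finished.
2. Identify mitoses by condensed chromatin and count them separately, because they also carry both colors.
3. Score the remaining mVenus-only nuclei as G0/G1 and mCherry-only nuclei as S/G2. Leave dark nuclei unassigned, and investigate silencing or signal loss if they are common.
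4. Confirm that mitoses and most mCherry-only nuclei contain EdU, while mVenus-only nuclei essentially lack it. Unlabeled mitoses call for a longer pulse. Many labeled mVenus-only nuclei call for a shorter one, because labeled daughters are accumulating.
5. Score EdU-negative double-positives as G1/S and EdU-positive ones as G2/M, since only the latter replicated during labeling.
6. For each day, multiply the double-positive fraction by the EdU-negative share of that class. This gives the G1/S fraction.
7. Collect on the day that this fraction peaks. An accompanying fall in G0/G1, followed by rising S/G2 and mitosis, supports synchronized entry.

The correction may be small during a synchronized wave, but do not assume that for other days. Until you have EdU data, record the existing double-positive counts as "G1/S or G2/M." Other labs' results on the second window are mixed, so check in a pilot whether your mitoses show both colors.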